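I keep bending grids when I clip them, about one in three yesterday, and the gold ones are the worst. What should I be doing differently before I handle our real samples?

Most likely the grid isn't sitting flat and centered in the ring when you press, so the clip catches its rim. Gold is softer than copper and forgives very little. Tweezer damage and a faulty tool are the next suspects.

1. Find the step that bends them. Clip a few spare grids at room temperature under a magnifier, inspecting after pickup, seating and clipping. Check some unclipped frozen grids too, since plunging and boxing can also bend them.
2. Grip only the rim, using straight, fine tweezers. Lift the grid fully out of its slot before moving sideways.
3. Seat it completely in the ring's recess. If it rides on the lip, nudge the ring or lift and replace the grid instead of pushing it down.
4. Check each C-clip. After loading, stand the tool on a clean, flat surface and press the plunger so that the clip sits level at the mouth. Discard distorted clips and rings.
5. Precool tools until vigorous boiling stops, because bubbles can lift the grid out of place. Keep nitrogen at the station's recommended level, and avoid topping up with a loose grid in the ring.
6. Hold the tool vertical, lower it gently and press once, smoothly, without leaning on it. Bracing your wrist helps.
7. Swap to dry tools when frost appears, since ice makes grids stick and prevents flat seating.

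If well-seated grids still bend, try another clipping tool and batch of rings, and have an experienced colleague use your setup. If they bend grids too, suspect the hardware.

Practice on copper, then discarded gold, first warm and then cold, until you get about ten good ones in a row. For the real samples, freeze duplicates and clip the least precious first. A slight rim kink is often usable, but keep any grid with a protruding edge or unseated clip out of the autoloader, where it can cause a jam.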